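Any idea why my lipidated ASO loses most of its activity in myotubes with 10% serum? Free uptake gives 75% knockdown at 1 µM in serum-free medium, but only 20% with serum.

Most likely, serum albumin and lipoproteins are binding the lipid and reducing uptake. That's common and needn't mean poor activity in vivo.

- To confirm it, compare serum-free medium, 2.5 mg/mL fatty-acid-free BSA (roughly the albumin in 10% serum) and serum, with the unconjugated ASO alongside. If BSA reproduces the loss, albumin is enough to explain it.
- If only serum does, suspect lipoproteins or degradation. Try lipoprotein-depleted serum, and check integrity by LC-MS after 24 hours in medium, especially with phosphodiester or ester linkers. If neither explains it, other serum proteins may be binding a phosphorothioate backbone, so see whether the unconjugated ASO loses activity too.
- Check the cultures too, as 10% serum can let leftover myoblasts proliferate and dilute the knockdown.

For stronger knockdown, dose serum-free for 4 to 6 hours before adding 2% horse serum. For ranking compounds, keep serum in, titrate up to 10 to 20 µM and allow 72 to 96 hours.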